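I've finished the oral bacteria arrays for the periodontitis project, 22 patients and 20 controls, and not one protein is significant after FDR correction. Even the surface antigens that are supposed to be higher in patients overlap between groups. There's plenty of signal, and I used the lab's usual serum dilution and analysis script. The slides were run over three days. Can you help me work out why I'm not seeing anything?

My best bet is that the usual serum dilution is too concentrated. Healthy people also carry antibodies to oral bacteria, so both groups can hit the assay's ceiling. I'd check these in order:

1. Look for saturation. Inspect the raw surface antigen intensities. Values near 65,535 need a lower gain scan, but binding can also saturate below that. Titrate four patients and four controls at your usual dilution and 4, 16 and 64 times more dilute, then rerun where signal tracks dilution.
2. Check the script. Quantile or median normalisation can erase a broad increase in patients. Plot background-subtracted values by group, and if they separate, normalise to control spots instead. Confirm that sample labels and the array map match too.
3. Look for day effects. Colour a PCA by day and by group. If day dominates, include it in a limma model. If groups were largely run on separate days, rerun a balanced subset.
4. Consider power. With 42 people, modest differences rarely survive correction across many proteins. Filter unreactive proteins without using group labels, and test the expected antigens as one literature-defined score.

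Do the checks on existing data before using more slides. If everything looks sound, try a whole-cell Porphyromonas gingivalis ELISA. Separation there points to the printed antigens, perhaps their folding, while overlap suggests reviewing patients' treatment history and controls' periodontal status.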